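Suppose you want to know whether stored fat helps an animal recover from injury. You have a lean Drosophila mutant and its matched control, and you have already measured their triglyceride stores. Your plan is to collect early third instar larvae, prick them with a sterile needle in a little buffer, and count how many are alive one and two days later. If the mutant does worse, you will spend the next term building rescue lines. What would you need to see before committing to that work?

You would need to know that both strains were recovering from the same injury, and pricking in buffer makes that doubtful. A larva is a pressurized tube. Open it in an aqueous drop and the gut and fat body regularly spill out. Your survival count then mixes recovery from a small wound with the consequences of organ damage. Please do not assume that steadier hands or a sharper needle will solve this.

Instead, cover the larvae with mineral oil and make the puncture beneath it, on the side of abdominal segment 7 or 8. Let them sit in that oil on ice for ten minutes, and only then move them to food. Unwounded larvae of both strains get the oil and the cold too, because a lean mutant might tolerate the handling differently.

We know from bench experience that oil keeps the organs in, but we have neither measured rates nor a tested mechanism. So pilot both strains, recording and discarding any larvae with tissue showing. If clean wounds then reduce survival more in the mutant, relative to each strain's unwounded controls, your rescue lines are worth building.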